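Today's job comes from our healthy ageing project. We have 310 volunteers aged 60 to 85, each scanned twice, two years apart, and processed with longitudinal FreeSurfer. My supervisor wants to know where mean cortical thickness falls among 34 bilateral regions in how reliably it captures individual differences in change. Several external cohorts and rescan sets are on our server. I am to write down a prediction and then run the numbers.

My prediction is the middle of the table or somewhat higher. First place would require averaging to cancel noise while sparing real variation, and it trims both. Last place is unlikely too, because although motion can affect the entire cortex, real thinning is also shared between regions.

Our own two-year slopes are mostly noise, so I will get slope variance, S, from similar people with at least four visits across more than four years. I will fit their slopes in percent per year after removing nonlinear age, sex and scanner effects. For error variance, E, I will halve the variance of percentage differences between scans taken days to weeks apart. Both sources need our longitudinal processing.

Our scan times lie one year either side of their mean, so their squared deviations sum to 2 and reliability is S/(S + E/2). Only S/E determines the order.

Since that order varies considerably between datasets, I will rotate the sources and report a range. I will include absolute reliabilities, which may well fall below a quarter.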